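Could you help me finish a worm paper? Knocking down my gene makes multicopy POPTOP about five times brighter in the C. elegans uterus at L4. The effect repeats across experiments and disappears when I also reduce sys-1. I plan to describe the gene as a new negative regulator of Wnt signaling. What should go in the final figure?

Your signal comes from the L4 uterus, where even losing the activator LIT-1 raises POPTOP two- to threefold. Brightness there can accompany retained nuclear POP-1, so neither the increase nor its SYS-1 dependence establishes negative regulation.

Build the figure around uterine GFP::POP-1 images and seam counts after maternal RNAi. If nuclear POP-1 rises and counts drop below 16 per side, your gene may actually promote signaling. If they are inconclusive, leave its role open. Not every lab sees this reversal, so test it by shifting temperature-sensitive lit-1 animals for their final day.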